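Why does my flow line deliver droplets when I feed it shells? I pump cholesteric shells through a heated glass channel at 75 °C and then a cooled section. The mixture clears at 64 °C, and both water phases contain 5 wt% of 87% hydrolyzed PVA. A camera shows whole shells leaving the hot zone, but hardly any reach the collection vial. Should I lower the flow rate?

This pattern arises when shells protected by 80–89% hydrolyzed PVA survive clearing, then burst within seconds of turning cholesteric again. That return happens downstream of your camera, and slower pumping will not avoid it.

Use 5 wt% PVA of at least 98% hydrolysis inside and outside, dissolved at 90–95 °C. You will also lose most or all of the anchoring change near clearing. If you need that change, keep your grade and stay below 64 °C. Support for this is qualitative and from one mixture family, so film the cooled section and count survivors.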